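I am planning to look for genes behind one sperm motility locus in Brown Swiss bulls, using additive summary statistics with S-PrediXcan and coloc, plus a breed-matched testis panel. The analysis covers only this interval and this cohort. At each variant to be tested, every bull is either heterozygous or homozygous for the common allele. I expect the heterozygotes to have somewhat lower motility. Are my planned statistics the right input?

Yes. Additive input falls short when an allele acts mainly in homozygotes and those animals are in the data. That happens for Brown Swiss bull fertility, where recessive statistics reveal further loci and candidate genes despite the dosage-based models. Stronger recessive peaks would justify running both inputs, with simulated null traits to check any extra genes.

You have no minor-allele homozygotes, though. A code marking them would be zero for every bull. A code marking common-allele homozygotes would equal one minus the minor-allele count, which is your additive test with its sign reversed. Recoding adds nothing.

Fit the additive model with a correction for relatedness and align the effect alleles. Use expression and splicing models with zscore_pval < 0.05 and rho_avg > 0.1, keeping Bonferroni-significant hits whose prediction-performance P value is below 0.05 divided by the number of hits. If the peak reaches P < 5×10⁻⁸, run coloc.abf around it, and follow up genes with PP.H4 > 0.8 and PP.H3 < 0.5 as candidates.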